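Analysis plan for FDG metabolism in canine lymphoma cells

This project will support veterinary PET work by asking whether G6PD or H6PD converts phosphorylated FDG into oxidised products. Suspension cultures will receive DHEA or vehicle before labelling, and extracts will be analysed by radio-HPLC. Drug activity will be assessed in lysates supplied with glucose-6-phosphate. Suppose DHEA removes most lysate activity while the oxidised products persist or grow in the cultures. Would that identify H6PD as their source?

That outcome would not identify H6PD. A drug's effect on the natural substrate in lysates can run opposite to its effect on FDG in whole cells. In human HT29 cells, DHEA and G6PDi-1 raise tracer uptake and the oxidised share, yet G6PD helps form those products: depleting it without drugs lowers the share substantially, whereas depleting H6PD has little effect. Findings are mixed across laboratories, and we will treat a similar reversal in canine cells as a risk to test.

The first analysis will establish each drug's direction. Intact cultures will receive inhibitor or vehicle 1 h before a 1 h FDG incubation, initially in 1 g/L glucose. Starting doses will be 100 µM DHEA and 50 µM G6PDi-1. We will report uptake per cell and the oxidised share, calculated as radioactivity in the phosphogluconolactone and phosphogluconate analogues divided by total radioactivity in the chromatogram.

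A higher share will mean that the peak cannot report inhibition under these conditions. It will not count as proof that the drug failed or that G6PD is uninvolved. An unchanged share will remain uninterpreted until drug activity is confirmed and the peak is shown to stand well clear of background. A lower share will support the usual expectation for that compound in this line.

The second analysis will determine enzyme contribution and will carry the most weight, since the drugs may act on H6PD too. Drug-free cultures will receive 12.5 nM siRNA pools against canine G6PD or canine H6PD, or a non-targeting pool. We will verify protein loss by immunoblot and label at 72 h. Only cultures with confirmed depletion will be compared with the control.

Lysate oxidation of FDG-6-phosphate will be optional, as it can be undetectable even when cells form the products.

We will name an enzyme as a contributor when its confirmed knockdown reproducibly lowers the oxidised share.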